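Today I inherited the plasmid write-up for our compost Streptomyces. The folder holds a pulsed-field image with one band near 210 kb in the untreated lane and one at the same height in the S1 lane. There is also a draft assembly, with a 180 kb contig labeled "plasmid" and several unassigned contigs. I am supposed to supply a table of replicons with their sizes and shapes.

My first instinct is to show that the band is linear and fill in one row. But even a linear band would leave the count open. A circle near 210 kb could be stuck in the untreated well and run on top of it after S1.

So I need to go through all those unassigned contigs, starting with any that carry replication genes. I will try closing candidates by outward PCR and sequence the junctions. I cannot dismiss overlap because a candidate is longer than 180 kb, since linear plasmids can assemble short.

The deciding experiment is a Southern blot of both lanes, wells included, with a separate probe for each replicon, checked for cross-hybridization. If one probe marks both bands and another moves from well to band, I have two plasmids.

Shape comes next, as circles sometimes enter gels untreated. I will pick an enzyme that cuts each plasmid once, far from its putative ends. A full-length product means circular, and two shorter products mean linear.

For today, the table says "at least one, about 210 kb, possibly linear."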